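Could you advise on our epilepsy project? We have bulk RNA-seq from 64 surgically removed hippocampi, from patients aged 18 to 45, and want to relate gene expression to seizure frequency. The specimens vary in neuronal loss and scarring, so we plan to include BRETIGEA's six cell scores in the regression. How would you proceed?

Test each marker set before admitting its score, because even unrelated genes yield one. Find the median pairwise correlation of each type's top 100 markers; roughly 0.4 is encouraging and 0.1 is suspect. Then correlate estimates across 100 random draws of 50 markers from the top 500, using 25 from 250 for oligodendrocyte progenitors (OPCs). Reject types failing both checks.

OPCs usually fail in elderly cortex, leaving five covariates. That may not carry over to younger hippocampus, so base your OPC decision on these specimens.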